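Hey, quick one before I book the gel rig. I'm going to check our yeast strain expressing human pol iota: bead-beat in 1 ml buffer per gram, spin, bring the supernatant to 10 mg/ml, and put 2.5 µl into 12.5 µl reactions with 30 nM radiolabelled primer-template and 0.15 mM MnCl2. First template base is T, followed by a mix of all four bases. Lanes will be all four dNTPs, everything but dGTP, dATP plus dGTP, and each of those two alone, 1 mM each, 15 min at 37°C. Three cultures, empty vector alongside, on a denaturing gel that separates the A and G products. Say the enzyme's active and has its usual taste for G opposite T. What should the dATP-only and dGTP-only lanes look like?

The thing to check is whether those lanes really contain only one nucleotide, since an undialysed extract brings the yeast's own dNTPs along. Your reactions contain 2 mg/ml protein, roughly a fiftyfold dilution of the cell contents. Starting from intracellular pools of some tens of micromolar, that leaves roughly a micromolar or less of each dNTP, before any losses during extraction.

That exceeds your 30 nM primer, so it could support a little extension. However, the added nucleotide outnumbers each contaminant by about a thousandfold, and iota accepts both A and G opposite T, so carry-over has little chance at the first position. Building a substantial ladder would then require repeated insertions at low nucleotide concentrations, with 1 mM of a competitor present, by a distributive enzyme that tends to stall after template T. Faint longer products are plausible, but they should not dominate. The empty vector will show what the yeast polymerases contribute, along with any nuclease trimming below the primer.

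Expect a clear +1 band in each lane, the A-ended product with dATP and the G-ended product with dGTP, at their distinct mobilities, with G usually running slightly slower. The G band should be strong and largely absent from the empty vector, which may show some A insertion. You may see some +2, especially if the next template base pairs with the supplied nucleotide. Both single-nucleotide reactions may approach saturation, so use them as markers and judge the preference for G from the dATP plus dGTP lane. Go ahead and book the rig.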